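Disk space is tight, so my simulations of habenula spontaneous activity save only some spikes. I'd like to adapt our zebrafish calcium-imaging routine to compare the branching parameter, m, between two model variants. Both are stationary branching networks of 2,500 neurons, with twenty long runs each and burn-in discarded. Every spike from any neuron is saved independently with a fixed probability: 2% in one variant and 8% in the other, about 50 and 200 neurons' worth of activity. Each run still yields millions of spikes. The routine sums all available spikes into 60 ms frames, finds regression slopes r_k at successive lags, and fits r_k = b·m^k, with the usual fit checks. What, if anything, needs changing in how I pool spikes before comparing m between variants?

The issue is whether saving different fractions of spikes changes the decay of r_k or only its amplitude. Let A be the full spike count in a frame, with mean μ and variance V, and let a be the count saved with probability p.

Because each spike is kept independently, the sampling noise is uncorrelated between frames. At any lag k ≥ 1, the covariance of a is therefore p² times that of A, while its variance is p²V + p(1 − p)μ. The regression slope is their ratio, so every slope is multiplied by the same factor, pV/[pV + (1 − p)μ]. This factor differs between 2% and 8% sampling, but it does not depend on lag and is absorbed by the free amplitude b. The lag-one slope alone would be biased, whereas the fitted m is unaffected apart from estimation error.

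The equivalence to 50 and 200 neurons might suggest a second problem, since small fixed subsets can be unrepresentative or overweight individual cells' own dynamics. Here, however, spikes are drawn from all 2,500 neurons, so both records are thinned versions of the whole population's activity.

Summing into 60 ms frames also preserves an exponential decay at nonzero lags, changing only its amplitude. It makes m a per-frame quantity, on the same scale in both variants. Drift and initial transients could distort the decay, but the networks are stationary and burn-in is discarded.

The remaining difference is precision. Sparser sampling reduces the amplitude relative to noise, but millions of saved spikes per run should leave a well-measured decay, and the existing fit checks and spread across twenty runs will show the uncertainty. Thinning the 8% records to 2% would discard information without removing a sampling bias in m.

Nothing in the pooling needs changing. Sum all saved spikes into 60 ms frames, fit b and m for each run as planned, and compare the twenty estimates of m from each variant.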